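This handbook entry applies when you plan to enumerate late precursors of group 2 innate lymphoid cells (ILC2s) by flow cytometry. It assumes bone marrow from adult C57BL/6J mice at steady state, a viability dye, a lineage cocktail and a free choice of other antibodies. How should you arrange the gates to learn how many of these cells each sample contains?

Late ILC2 precursors in this marrow express little surface α4β7, so the traditional α4β7⁺ progenitor gate misses part of the population.

1. Select live, lineage-negative CD127⁺ CD135⁻ singlets, leaving α4β7 ungated so that dim cells survive.
2. Keep ST2⁻ IL18Rα⁺ events. Excluding by CD25 instead would leave roughly one ST2⁺ ILC2 in twenty behind.
3. Score PD-1⁻ IL17RB⁺ cells as late precursors, since the earlier stages carry PD-1.
4. Before adopting any α4β7 gate, stain a few mice with controls that each lack one antibody. Confirm that PD-1⁺ IL17RB⁻ uncommitted progenitors are α4β7-bright, because a poor stain would exaggerate the loss.
5. Tally late precursors with and without that gate, and allow it only if few disappear.

*What makes the marker low, and would another explanation change these steps?*

Progenitors probably reduce it while acquiring IL17RB, although that route remains unproven. The steps don't depend on it, because a dim cell fails a positive gate however it became dim. Count without the gate by default.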